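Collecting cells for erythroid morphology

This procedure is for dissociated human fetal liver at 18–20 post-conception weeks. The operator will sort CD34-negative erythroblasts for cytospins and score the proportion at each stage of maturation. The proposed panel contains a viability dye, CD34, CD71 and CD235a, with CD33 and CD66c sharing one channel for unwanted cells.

1. Keep CD33 and CD66c pooled. They stain much of the CD34+ population at this age, which makes them a poor dump for stem cell sorts, but this procedure discards CD34+ cells anyway.
2. Block Fc receptors before staining to limit nonspecific binding, and locate the dump boundary with a fluorescence-minus-one control.
3. Gate live, dump-negative singlets to clear away dead cells, doublets and myeloid cells.
4. Collect the CD34−CD71+CD235a+ events, since these are the erythroblasts required, and proceed to the cytospins.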